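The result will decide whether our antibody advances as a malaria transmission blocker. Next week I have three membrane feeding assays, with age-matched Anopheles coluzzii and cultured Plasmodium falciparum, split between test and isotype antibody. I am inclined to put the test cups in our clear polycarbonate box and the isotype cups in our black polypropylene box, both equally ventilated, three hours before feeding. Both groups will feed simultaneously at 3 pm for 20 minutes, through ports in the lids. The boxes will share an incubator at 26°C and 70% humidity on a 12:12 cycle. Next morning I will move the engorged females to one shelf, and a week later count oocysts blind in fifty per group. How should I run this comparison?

The two boxes differ in plastic and in transparency, and each would hold only one treatment, so any box effect would look like an antibody effect. The plastic itself seems harmless. Both polymers release very little at 26°C, the mosquitoes are inside cups, and equal ventilation should prevent vapours from accumulating. Black walls absorb more light, but incubator lamps deliver little heat, so I would expect too little warming to disturb parasite development.

Transparency is harder to dismiss. Assuming the lights are on from noon to 3 pm, the test mosquitoes would sit in light while the controls spent three hours in near darkness, and the difference would continue through feeding and until lights-off. Anopheles coluzzii bites at night, and light suppresses its feeding. The controls could therefore feed more readily and take fuller meals within the 20 minutes. More blood carries more gametocytes, which can yield more oocysts, so the antibody could appear to block transmission simply because its group ate less. Altered lighting might also shift digestion and immunity while the parasites are establishing themselves, although I cannot predict the direction of that effect.

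Would keeping only engorged females rescue the comparison? It removes those that refused to feed, but visibly engorged females still vary in meal volume, and the illuminated group could be a smaller, more selected subset, possibly short of fifty survivors. Moving everyone to one shelf next morning comes after ingestion and fertilization. Blind counting cannot undo those differences, and three assays with the same arrangement would repeat the same bias.

I would house both groups in the black box from three hours before feeding until the next morning, alternating test and isotype cups among the ports and swapping positions between assays. If they will not fit, I would use a second identical black box. I am unsure how large the lighting bias would be, but confident that the risk is too serious for a decision about advancing the antibody.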